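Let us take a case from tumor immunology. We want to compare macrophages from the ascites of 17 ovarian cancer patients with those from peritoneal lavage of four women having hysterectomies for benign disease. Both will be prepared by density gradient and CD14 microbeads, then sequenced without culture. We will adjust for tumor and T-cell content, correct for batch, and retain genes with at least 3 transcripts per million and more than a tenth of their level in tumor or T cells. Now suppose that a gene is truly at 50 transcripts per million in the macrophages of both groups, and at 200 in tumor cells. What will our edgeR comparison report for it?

Let's walk the gene through the preparation. The gradient and CD14 beads enrich macrophages, but tumor cells can ride along in clumps, and only in the ascites samples. If a fraction f of the transcripts comes from tumor, we measure 50 + 150f. At an illustrative 5%, that is about 58, and a twofold rise needs a third of the RNA to be tumor-derived. Tumor cells are RNA-rich, so some carryover is plausible, but we also adjust for it. Even leaving two percentage points uncorrected gives only 53 versus 50.

Now we can ask what the handling itself does. Gradient medium, beads binding CD14 and time in tubes can induce stress or inflammatory transcripts, but both groups share those steps, and we skip culture on plastic. Saline lavage during surgery does differ from collecting ascites. That could move some rapidly responding genes, but nothing suggests ours is one, and we have stipulated equal levels in the macrophages.

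Then we reach the filter. Our gene easily clears 3 transcripts per million, and 50 exceeds a tenth of the tumor level, which is 20. Unless T cells express it above roughly 500, it stays in. Its measured value is also far enough from both cutoffs that filtering will not favour either group.

So we expect edgeR to test the gene and report it as not differentially expressed, with a log2 fold change near zero, perhaps slightly positive from residual tumor RNA, and a nonsignificant false discovery rate.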